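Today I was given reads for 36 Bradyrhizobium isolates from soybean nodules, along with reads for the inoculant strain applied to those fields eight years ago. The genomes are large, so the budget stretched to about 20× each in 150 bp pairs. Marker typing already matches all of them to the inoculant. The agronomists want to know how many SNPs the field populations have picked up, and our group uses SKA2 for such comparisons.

The natural first move is a default build followed by an alignment. It would run cleanly, and I might announce that the inoculant has hardly evolved. But the default demands five observations of each k-mer. Read ends and quality filtering pull effective coverage well under 20×, and a site must then survive in most isolates to enter a filtered alignment. I could lose the majority of the real variation.

I will therefore let the counts set the threshold. I start with `ska cov` at k=31 on typical and poorly covered samples. It fits one Poisson component for errors and another for true coverage. Its suggested cutoff guards against errors, so for sensitivity I will look at the low point between the peaks, probably 3, and supply that to `ska build --min-count`.

Afterwards, `ska nk` should show roughly one split k-mer per genome position. I will also review pairwise missing sites and see whether the answer changes one threshold either side. If it does, I need mapping or more reads. I should recover around 90% of SNPs, though repeats and tightly spaced variants will stay out of reach.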